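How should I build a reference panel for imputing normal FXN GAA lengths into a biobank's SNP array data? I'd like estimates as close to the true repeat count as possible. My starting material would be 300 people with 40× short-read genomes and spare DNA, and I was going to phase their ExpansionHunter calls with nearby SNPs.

Remeasure the repeat in all 300 by long-read amplicon sequencing, and take just the SNP haplotypes from the genomes. At this Alu-embedded locus, short-read calls can disagree with amplicons in most carriers of longer normal alleles. Imputation would pass any wrong lengths on to the biobank.

Sequence long-range PCR products by nanopore to roughly 3,000 repeat-crossing reads per person, never changing the basecalling model, and call with TRGT. Even that depth can leave a systematic error, so check a subset against capillary sizes before releasing the panel as a reference.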